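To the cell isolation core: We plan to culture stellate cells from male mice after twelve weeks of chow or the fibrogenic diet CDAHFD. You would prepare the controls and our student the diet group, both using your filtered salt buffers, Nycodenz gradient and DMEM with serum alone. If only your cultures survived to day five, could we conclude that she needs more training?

Your groups would differ in the health of the donor as well as in the hands doing the work. Disease can let microbes into a normally clean organ, and good technique only excludes those arriving from outside.

CDAHFD preparations can be consistently contaminated under handling that keeps chow preparations clean, probably because gut bacteria have already reached the liver. Your student could work faultlessly, lose every plate and take the blame. These livers also yield fragile, droplet-rich cells with green autofluorescence, apparently stellate cells, so some extra cell death wouldn't count against her either.

Let's each prepare both groups. After the initial EGTA perfusion, put penicillin (200 U/mL), streptomycin (200 µg/mL) and gentamicin (70 µg/mL) in every buffer, from digestion through washes and gradient to any staining or sorting. Keep antibiotics in the medium, since the cells may still not be sterile, and treat the controls identically. She should begin with one mouse from each diet and a buffer-only well, inspecting daily. Bacteria confined to the diet culture would point to the liver, which we can check by 16S qPCR.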